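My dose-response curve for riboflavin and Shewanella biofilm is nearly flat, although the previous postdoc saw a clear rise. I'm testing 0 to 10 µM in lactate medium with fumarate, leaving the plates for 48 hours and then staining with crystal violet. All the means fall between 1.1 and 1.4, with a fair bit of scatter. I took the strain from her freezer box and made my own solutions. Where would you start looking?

I'd start by comparing your conditions with her notebook, especially the electron acceptor and oxygen. Shewanella reduces fumarate without a flavin shuttle, so if she used an electrode or iron oxide, your flat curve could be real. Air exposure could also mask an anaerobic effect. If your wells have heavy meniscus rings, compare the stained bottoms before dissolving the dye, since the ring can swamp a change there.

Next, suspect the riboflavin, which degrades in light and dissolves poorly. Make a fresh 100 µM stock, keep it dark and check that A445 is about 1.25 in a 1 cm cuvette. Your zero may also contain enough flavin already, from yeast extract, carryover or secretion, so use washed cells in defined medium without riboflavin.

Then run one plate each for 12, 24 and 48 hours with 0, 0.01, 0.1, 1 and 10 µM, avoiding edge wells and diluting dark eluates. If those stay flat, try her exact recipe alongside yours.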